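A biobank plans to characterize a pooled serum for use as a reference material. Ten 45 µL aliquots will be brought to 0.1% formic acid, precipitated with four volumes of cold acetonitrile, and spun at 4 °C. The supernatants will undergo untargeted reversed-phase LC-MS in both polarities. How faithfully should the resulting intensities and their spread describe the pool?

The description will rest on what remains after an unwanted component has been stripped out. Such removals are seldom neutral: things associated with the unwanted material leave preferentially, and the survivors dominate the result. Rinsing seedling roots before counting their bacteria has this effect. Clumping strains are sheared off in bulk, and so rank lower than they deserve against dispersed ones.

In serum, the vulnerable group is probably the hydrophobic metabolites that travel on proteins. The biobank should expect intensities lower, and a spread wider, than it could achieve. It might list abundant compounds as minor, or blame the pool for variation introduced during extraction.

One might hope that the acid already present would prevent this, but the necessary dose has to be known from experience, and 0.1% is too little. Performance steps up at about 1% formic acid, with stronger signals in both polarities and closer replicates mainly in positive mode. Topping up the finished extract does not work. Each aliquot should receive 5 µL of 10% formic acid, be vortexed for 30 seconds, and wait on ice for the same short time before 200 µL of cold acetonitrile is added.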